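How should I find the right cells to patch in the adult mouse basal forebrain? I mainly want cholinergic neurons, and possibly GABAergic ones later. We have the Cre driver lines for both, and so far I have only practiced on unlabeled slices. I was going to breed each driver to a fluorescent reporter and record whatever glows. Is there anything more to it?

Your plan will probably work for ChAT-Cre, but use virus for Vgat-IRES-Cre.

A cross labels any cell that has ever expressed Cre, whereas a Cre-dependent AAV reports only activity after injection. For ChAT-Cre in this region, that seldom matters: both usually give roughly nine in ten cholinergic cells or better, and crosses often approach 100%. A Vgat cross, though, can also label most of the cholinergic population, while adult virus labels just a few percent of it.

For the viral route, do the following.

1. Get a DIO or FLEX AAV carrying only a fluorophore, such as hSyn-DIO-mCherry. Serotype 10 at a few times 10^12 genome copies per ml is a sensible start.
2. Choose atlas coordinates and confirm them with a pilot injection.
3. Inject about 30 nl on one side at around eight weeks of age. Include Cre-negative littermates and a few histology animals. Partial coverage is fine for patching.
4. Wait four weeks.
5. Confirm that the Cre-negative brains are essentially dark. Otherwise, reduce the titer or switch batches.

Whichever route you take, finish with these steps.

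6. Immunostain for ChAT. In your recording region, divide double-labeled cells by all reporter-positive cells, aiming for at least 95% with the cholinergic driver. For the GABAergic driver, check identity with Vgat in situ hybridization.
7. With a cross, inspect each mouse and drop any with obvious off-target expression. With Ai32 or Ai35, expect to lose about one in twenty.
8. Cut 250 µm coronal slices in cold NMDG solution. Patch fluorescent cells away from any injection track, filling them with biocytin for later identification.

If you later express chemogenetic receptors by virus, label the controls virally too, so that both groups sample the same population.

Don't skip the staining. Experience with ChAT crosses is mixed across labs, for reasons that remain unclear, so test your own driver and reporter at your recording age.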